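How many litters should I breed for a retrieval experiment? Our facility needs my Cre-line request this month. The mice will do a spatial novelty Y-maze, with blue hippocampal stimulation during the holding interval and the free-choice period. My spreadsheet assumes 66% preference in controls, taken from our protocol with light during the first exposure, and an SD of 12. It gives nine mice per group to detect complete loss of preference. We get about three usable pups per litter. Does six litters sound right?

Request pilot animals first, because the 66% behind your litter count belongs to a different light schedule. Mice with no opsin can lose their preference when flashes continue through the interval and choice period, despite tolerating them during first exposure. Visual distraction is the suspected reason. Until you know better, assume 50–55%.

For 80% power at a two-sided 5% level, each group needs about 16 × SD²/D² mice. D is the control mean minus 50, multiplied by the fraction of preference you expect to remove. At 55%, with complete loss and your SD, that means 93 per group, or 62 litters altogether. At 50%, no amount of breeding helps.

This risk rests on little evidence, and your rig may escape it. To find out, shield the connectors and compare tethered, opsin-free mice given no light, first-exposure light, or your intended schedule. If the intended schedule leaves a clear preference, put its mean and SD into the formula, double the answer, and divide by three to get litters. If it does not, choose another retrieval task before setting up breeders.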